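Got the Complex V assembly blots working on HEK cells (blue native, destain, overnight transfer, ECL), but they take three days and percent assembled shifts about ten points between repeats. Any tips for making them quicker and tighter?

I'd switch to high-resolution clear-native gels, a short transfer and fluorescent detection. That should get you to a day or a day and a half, and it tackles the likeliest sources of scatter: ECL saturation, uneven transfer and Coomassie knocking F1 off the intact complex.

Use a precast 3 to 12% gel, leave Coomassie out of the sample and buffers, and put 0.05% deoxycholate and 0.01% DDM in the cathode buffer. After running cold, soak the gel for 10 to 15 minutes in transfer buffer with 0.1% SDS, then transfer to low-fluorescence PVDF. Start with about 30 minutes at 20 to 25 V semi-dry, or 90 minutes at 100 V in a chilled tank, and stain the gel afterwards to check that the large complex has left. There is no destaining, so go straight to a 30 minute block, 1 to 2 hours in ATP5A or ATP5B antibody and an hour in secondary.

Run a twofold dilution series once, from about 20 down to 2.5 µg. Percent assembled should stay constant, and if it falls at higher loads, the main band is probably saturating. If you have to keep ECL, use a camera imager and a less sensitive substrate within that range.

Extraction is the other big variable. Measure protein before adding detergent, and fix the ratio, volume and time, for example 2 g DDM per gram of protein for 15 minutes on ice. Freeze single-use pellets and run extracts fresh. If controls still show much free F1 on clear native, try digitonin at 4 to 6 g/g and count dimers as assembled.

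Before switching, run one extract in triplicate by both methods. Extra F1 on blue native suggests a dye artefact. Tight replicates would point to preparation or day-to-day differences, which a reference sample on every gel will help you track. If clear native smears, try 0.02% DDM in the cathode buffer. If you have to keep blue native, change to light blue cathode buffer a third of the way through, and use the short transfer with a quick methanol rinse of the membrane. The sample still meets the dye, so percent assembled may read low.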